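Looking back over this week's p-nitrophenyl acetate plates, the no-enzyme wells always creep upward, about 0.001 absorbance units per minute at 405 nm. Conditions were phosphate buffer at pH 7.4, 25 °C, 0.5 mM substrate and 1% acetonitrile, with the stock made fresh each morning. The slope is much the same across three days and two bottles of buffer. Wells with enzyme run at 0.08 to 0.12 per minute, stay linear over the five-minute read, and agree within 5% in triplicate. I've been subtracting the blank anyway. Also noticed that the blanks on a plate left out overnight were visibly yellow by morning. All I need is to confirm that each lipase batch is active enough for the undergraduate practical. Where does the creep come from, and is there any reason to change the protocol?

The creep is spontaneous hydrolysis of p-nitrophenyl acetate, and there is no reason to change the protocol. The ester is reactive enough that water and hydroxide slowly cleave it at pH 7.4, with some help from the phosphate. This releases the same yellow p-nitrophenolate as the enzyme does, which also explains the overnight plate.

Your blank is only about 1% of the enzyme rate, well inside the scatter of your triplicates, and its consistency across days and buffer bottles is what you'd expect from ordinary chemical background. With linear rates of 0.08 to 0.12 per minute, these batches will give students an easily measured change of 0.4 to 0.6 in five minutes.

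For the practical, I'd do the following:

1. Keep running a blank on each plate and subtracting its slope.
2. Keep the fresh stock in acetonitrile and add it to buffer just before use, since an aqueous mix will yellow over an afternoon.
3. Use the same pH and temperature as in your checks. The pKa of p-nitrophenol is close to 7.1, so small pH shifts noticeably change the signal.
4. Pass any batch that gives a linear rate in roughly your present range at the dilution the students will use.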